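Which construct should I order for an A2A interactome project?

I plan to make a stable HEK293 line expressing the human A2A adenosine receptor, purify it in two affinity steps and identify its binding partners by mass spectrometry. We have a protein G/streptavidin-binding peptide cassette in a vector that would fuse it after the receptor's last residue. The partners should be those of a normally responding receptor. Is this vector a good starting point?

Your vector puts about 20 kDa on the cytoplasmic tail. In stable HEK293 lines, that fusion needs roughly 20 to 30 times more CGS21680 for a half-maximal cAMP response than the N-terminal version, which appears to signal like untagged receptor. Routine checks miss this because antagonist binding stays tight and the maximum is comparable. For another receptor or tag, you would compare full agonist curves with untagged receptor at similar surface expression. For yours, order protein G twice, a TEV site, the streptavidin-binding peptide and then full-length A2A.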